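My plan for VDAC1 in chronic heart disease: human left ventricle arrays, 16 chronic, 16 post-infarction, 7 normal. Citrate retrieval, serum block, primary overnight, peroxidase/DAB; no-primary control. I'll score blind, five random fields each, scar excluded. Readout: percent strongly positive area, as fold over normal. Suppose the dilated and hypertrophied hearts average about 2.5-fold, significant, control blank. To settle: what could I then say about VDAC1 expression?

Since VDAC1 is mitochondrial, I would first ask whether you are just seeing more mitochondria. They occupy roughly a quarter of human myocyte volume, so a proportional 2.5-fold rise would require about 60%, leaving implausibly little room for myofibrils. A smaller rise could be amplified by your threshold, but mitochondrial content in failing myocardium is usually about unchanged or reduced, making this an unlikely main explanation.

The threshold matters more for magnitude. DAB saturates, and positive area cannot exceed 100%. As a rough illustration, a shift from 15% to 38% strongly positive area could follow an intensity increase of only a few tens of percent. That preserves the direction without measuring the amount of protein.

Your seven normals could also differ in fixation or postmortem delay. This would need to be a systematic loss of antigen, and nothing you describe suggests one, though the array records should tell you.

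You could say that VDAC1 immunostaining is significantly increased in the non-scarred myocardium of these dilated and hypertrophied hearts, with about 2.5 times the strongly positive area, supporting higher protein expression. That does not establish 2.5 times the protein or a causal role. You would need a second mitochondrial marker only to claim more VDAC1 per mitochondrion.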